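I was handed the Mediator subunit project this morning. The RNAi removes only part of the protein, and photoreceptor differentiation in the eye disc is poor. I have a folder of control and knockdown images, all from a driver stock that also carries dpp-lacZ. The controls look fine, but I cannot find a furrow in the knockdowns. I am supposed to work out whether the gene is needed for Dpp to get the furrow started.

I need to see this knockdown without dpp-lacZ first. Healthy controls might tolerate a reporter that stops an already struggling furrow from forming. I don't know that it does so here, so I'll raise control and RNAi siblings, with and without it, at one temperature, and score furrows and Elav-positive area per eye field. If posterior medial photoreceptors return without the reporter, initiation occurs and that chromosome is a modifier. I'll read Dpp from phospho-Mad in reporter-free discs, and trust lacZ only if severity matches with room to worsen.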